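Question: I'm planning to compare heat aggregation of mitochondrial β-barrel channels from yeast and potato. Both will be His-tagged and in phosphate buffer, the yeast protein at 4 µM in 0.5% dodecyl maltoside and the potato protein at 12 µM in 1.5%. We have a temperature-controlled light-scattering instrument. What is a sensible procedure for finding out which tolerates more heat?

Best answer: Your stocks agree in detergent per protein while differing threefold in concentration. Such agreement is less reassuring than it looks, because a harmful ingredient and a protective one need not gain influence equally as a mixture gets richer.

With one barrel in the detergent LDAO, enriching both raises the aggregation midpoint, perhaps because surplus micelles hinder contact between unfolding proteins. If your channels behave likewise, the potato protein will look tougher than it should, and you could report a difference in preparation as a difference between species. In dodecyl maltoside that is only a suspicion, and the direction could differ.

Don't rely on the common ratio to make the comparison fair. For each channel, prepare a roughly fivefold protein series at constant detergent and a roughly eightfold series at constant ratio. They can trend in opposite directions, so neither substitutes for the other. Check folding and oligomers before heating, then plot midpoint against concentration. Pick a low protein concentration where both channels are folded, finish their transitions and respond linearly, and compare them at identical protein concentration, detergent concentration and heating rate.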